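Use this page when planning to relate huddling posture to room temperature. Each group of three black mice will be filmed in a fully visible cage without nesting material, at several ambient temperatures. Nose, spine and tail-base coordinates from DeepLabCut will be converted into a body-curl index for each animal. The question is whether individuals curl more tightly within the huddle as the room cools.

1. Validate poses before calculating curl. Multi-animal DeepLabCut drops keypoints in crowds, so conditions with more huddling can lose more measurements and distort the comparison.
2. Hand-label held-out huddles at each temperature. Divide correct points by all true points, since scoring only predictions conceals losses. Keep an adequate tracker, and continue if omissions dominate.
3. Track six points per mouse, correct swaps, and stamp two per mouse onto the video in distinct colors to show identity.
4. Train a single-animal EfficientNet_b0 project on stamped video, with separate body parts for each individual, because this recovers more correct points. Label by color and estimate buried parts. Add about 200 frames per round until held-out accuracy stops improving, and predict on stamped video too.
5. Compare both trackers on the held-out huddles. The gain is known for version 2.2.3, while newer releases and new sessions need checking.
6. Count misplacements and wrong identities separately, since misplacements sometimes increase and can create false bends. Calculate curl from the stamped workflow if it gets more points right and those errors are tolerable.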